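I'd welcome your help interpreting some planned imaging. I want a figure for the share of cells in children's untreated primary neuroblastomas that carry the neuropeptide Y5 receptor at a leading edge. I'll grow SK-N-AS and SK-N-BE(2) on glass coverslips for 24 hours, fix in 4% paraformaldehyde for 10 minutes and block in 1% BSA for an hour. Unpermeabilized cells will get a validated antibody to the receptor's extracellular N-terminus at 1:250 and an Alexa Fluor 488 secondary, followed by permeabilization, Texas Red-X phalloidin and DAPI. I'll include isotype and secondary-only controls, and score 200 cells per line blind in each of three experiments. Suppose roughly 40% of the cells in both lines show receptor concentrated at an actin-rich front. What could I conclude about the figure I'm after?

Your controls and surface staining should support the coverslip count, so the question is whether those cells can stand in for an untreated primary tumour.

Both lines came from bone marrow metastases, and SK-N-BE(2) was established after chemotherapy and radiotherapy. Both have since been selected by long culture. Their agreement cannot cancel those biases, because they share much of that history, and receptor expression and motility are just the traits it could change.

The glass probably matters even more. Cells on a rigid, open surface spread and form actin-rich fronts readily, whereas most cells in a neuroblastoma are packed among neighbours, neuropil and stroma. The share with any leading edge could easily differ severalfold. Ruffles also stack up membrane, so even an evenly distributed receptor can look concentrated there, which isotype controls won't reveal. A general membrane marker would check that.

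You could conclude that about 40% of cells in these two lines show Y5 staining at a front under your culture conditions. That gives neither an estimate nor a bound for patients' tumours, although I suspect their figure is lower. For that, you need sections from pretreatment primary biopsies across several children, stained for Y5 with tumour and membrane markers, sampling both cores and invasive margins.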